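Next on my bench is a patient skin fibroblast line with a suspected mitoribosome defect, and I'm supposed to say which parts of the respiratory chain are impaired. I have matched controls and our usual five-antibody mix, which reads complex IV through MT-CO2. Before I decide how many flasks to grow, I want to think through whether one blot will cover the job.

One blot won't be enough. Fibroblasts short of MRPL42 have deficient complex IV behind a normal-looking MT-CO2 band, so the mix shows their complex I loss and hides the second deficiency. My line may or may not behave that way, but if it does, I could wrongly doubt the right gene. Before calling complex IV spared, I need to probe the same lysates for nuclear-encoded COX4, which drops in those cells, and measure the enzyme's activity. I'll seed enough flasks for two blots and the assay.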